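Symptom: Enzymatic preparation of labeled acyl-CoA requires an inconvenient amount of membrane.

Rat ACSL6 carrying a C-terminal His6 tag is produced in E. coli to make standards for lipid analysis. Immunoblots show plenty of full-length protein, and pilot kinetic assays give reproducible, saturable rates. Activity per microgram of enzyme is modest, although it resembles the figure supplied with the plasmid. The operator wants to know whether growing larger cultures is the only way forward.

A long-chain acyl-CoA synthetase can lose most of its activity to a few extra C-terminal residues and still make product reliably. With human ACSL6, the shortfall can be around tenfold against an N-terminally tagged form. A reference figure obtained from the same plasmid would share any such defect.

Try a new construct before scaling up.

1. Transfer His6 to the front of the full-length rat protein with a short linker. Confirm by sequencing that a stop codon follows the last natural residue.
2. Grow the old, new, untagged and empty-vector strains individually. Do not add the new plasmid to the old strain, because the impaired protein may suppress its active partner.
3. Run pilot assays near 0.1 mM Triton X-100, with 1–20 mM ATP and under 20% conversion.
4. Subtract the vector background and divide by ACSL6 content, measured as monomer plus dimer with one antibody against the enzyme itself.

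Not every laboratory sees a penalty, and its size for this species and tag is uncertain. Use the pilot to find out, then scale up the best construct.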